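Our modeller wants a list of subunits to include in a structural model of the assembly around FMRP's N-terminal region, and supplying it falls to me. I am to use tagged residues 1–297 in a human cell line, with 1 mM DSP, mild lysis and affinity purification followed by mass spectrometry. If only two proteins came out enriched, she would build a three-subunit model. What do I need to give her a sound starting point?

Peptide intensities come from whatever is on the beads, and the beads see only what survives the clearing spin. That is the weak link for me. With 0.5–1 mM DSP in a human cell line, most of this fragment ends up in the pellet. A neat three-subunit answer would rest on the leftover soluble bait, and I could not assume that it represented the rest.

So the dose is my main decision. About 10 µM leaves the fragment largely soluble and lets known partners be pulled down. I'll give washed cells that dose in PBS for 30 minutes at room temperature, followed by 15 minutes in 20 mM Tris, pH 7.5. Then I'll lyse in cold 1% NP-40 buffer with protease inhibitors, spin and purify, with bait-free cells as background.

It isn't settled how much crosslinking so little DSP achieves, so I'll call the hits co-purifying proteins when I hand them over. Her subunit candidates will be the proteins enriched over background in the 10 µM preparations.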